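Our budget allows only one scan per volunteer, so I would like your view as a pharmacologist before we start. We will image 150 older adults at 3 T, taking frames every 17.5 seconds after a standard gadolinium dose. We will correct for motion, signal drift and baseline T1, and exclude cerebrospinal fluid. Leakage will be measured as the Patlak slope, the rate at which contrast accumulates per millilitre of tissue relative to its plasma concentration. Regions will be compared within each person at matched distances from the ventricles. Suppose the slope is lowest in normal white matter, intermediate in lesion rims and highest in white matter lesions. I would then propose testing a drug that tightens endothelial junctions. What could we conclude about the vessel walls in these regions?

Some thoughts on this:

The slope measures how quickly gadolinium accumulates in a volume of tissue, so what besides the wall could change it? Blood flow is lower in lesions, but flow of roughly 0.1 to 0.2 millilitres per millilitre per minute exceeds subtle leakage at least a hundredfold. Delivery is therefore not limiting. Frames every 17.5 seconds blur the first pass, but are ample for such slow accumulation.

Could contrast return to the blood during the scan? With leakage of 0.001 per minute and an extracellular fraction near 0.2, equilibration takes around 200 minutes. Over an ordinary acquisition, backflux should bias the slope by only a few percent, which is unlikely to create this ranking.

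Does each millilitre contain the same amount of vessel wall, though? When flow is not limiting, the slope approximates permeability multiplied by vascular surface area. As lesions develop, capillaries close and disappear, surviving vessels may widen, and tissue swells or shrinks, although labs disagree on these vascular changes, including whether plasma volume rises or falls in lesions and rims. Comparing within people at matched ventricular distances does not equalise that. Halving the surface while doubling permeability would leave the slope unchanged, whereas extra surface would raise it with perfectly normal walls. Vessel loss in lesions would mean that their permeability increase is understated, while dilation in rims could exaggerate theirs.

Can the Patlak intercept rescue the comparison? It estimates plasma volume, which helps, but a cylinder's surface is twice its volume divided by its radius. I would still need vessel calibre. Even a true permeability increase could reflect vesicular transport or endothelial damage, which tightening junctions might not correct.

My reading is that lesions leak more per millilitre of tissue, and I am confident that this alone cannot rank permeability per unit of wall. Leakier lesion walls are plausible, but the risk is choosing a junctional drug for a mechanism never measured. I would add vessel-size imaging within the single session, combine it with plasma volume to approximate surface area, and present junctional failure as a hypothesis for testing.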